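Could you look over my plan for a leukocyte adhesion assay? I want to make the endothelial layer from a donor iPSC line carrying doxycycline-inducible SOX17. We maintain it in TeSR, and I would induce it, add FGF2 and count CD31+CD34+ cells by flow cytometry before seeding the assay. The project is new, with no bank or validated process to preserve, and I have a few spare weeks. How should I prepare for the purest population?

A purity reading comes from the culture you start with as well as the induction you apply. In H9 embryonic cells, SOX17 and FGF2 give about 90% CD31+CD34+ cells after growth in E8, and fewer after growth in TeSR, so tuning induction alone leaves purity behind. Your donor line may or may not share that preference, but finding a use for your spare weeks costs little. Move it into E8 now, take three passages as a provisional lead-in, and then induce, checking both markers before you seed the assay.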